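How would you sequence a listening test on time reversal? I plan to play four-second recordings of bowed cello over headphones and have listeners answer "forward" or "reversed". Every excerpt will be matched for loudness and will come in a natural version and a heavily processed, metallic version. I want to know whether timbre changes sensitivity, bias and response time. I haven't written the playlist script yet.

Your listeners are effectively being asked whether something sounds right, while a second, much more obvious manipulation also makes it sound right or wrong. Where two such impressions compete, the easy one may get substituted for the hard one, particularly if it keeps changing. In a mixed playlist, natural cello might draw extra "forward" answers and metallic cello slower ones, and you would conclude that timbre alters how people hear time's direction.

The reason to suspect this comes from talking faces. Randomly mixing upright and inverted faces in a playback judgment can produce bias and speed differences that aren't evident with blocking, although the sensitivity difference survives. The probable causes are orientation getting tied to the answers and a cost of switching. The evidence is thin, and the extension to sound is untested.

I would put natural and metallic excerpts in separate blocks, with a rest between them, and give half the listeners each order. Use the same excerpts in both, half forward and half reversed, shuffled within the block. If you want to establish whether mixing matters for cello, randomly allocate listeners to blocked or mixed playlists of equal length and test whether the timbre effect differs between them.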